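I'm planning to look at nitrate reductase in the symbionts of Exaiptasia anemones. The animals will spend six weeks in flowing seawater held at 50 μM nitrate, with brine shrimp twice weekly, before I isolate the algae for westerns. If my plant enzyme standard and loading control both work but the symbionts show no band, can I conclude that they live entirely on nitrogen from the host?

Best answer: You would be treating an unseen enzyme as an unused pathway, after prolonged exposure to its substrate. Those needn't coincide. Acclimated cells might sustain a useful flux with less protein than an antibody can reveal. Six weeks of constant nitrate could leave your symbionts like that, and you'd credit the host with nitrogen that came from the water.

The reason is unconfirmed, but cultured Symbiodiniaceae can give blank lanes even while growing on nitrate. I'd suspect the same in anemones, and pilot the approach used for corals. Stop feeding for two weeks, hold the animals in nitrogen-depleted seawater for 24 hours, then add 50 μM nitrate in the light. Sample at zero, three and six hours. In corals the signal is weak at three hours and fades by six, so process quickly.

Include an algal positive control too, made by starving a culture of nitrogen for four days and giving it 500 μM nitrate for three to six hours in the light. To learn whether your six-week animals assimilate nitrate, measure isotope incorporation, whatever their lanes look like.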